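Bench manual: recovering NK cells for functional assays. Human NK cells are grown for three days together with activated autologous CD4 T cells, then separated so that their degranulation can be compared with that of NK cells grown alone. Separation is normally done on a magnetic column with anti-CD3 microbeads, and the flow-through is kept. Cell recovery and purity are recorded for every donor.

The column selects on CD3, which NK cells can acquire during three days of contact with T cells. It may therefore retain NK cells, probably including those that received help. This risk is extrapolated from limited staining evidence, so measure it before trusting the flow-through.

1. Dye-label NK cells in both arms before culture, so their identity survives any exchange of surface proteins.
2. Loosen conjugates with EDTA and pipetting, since attached T cells drag NK cells onto the column.
3. Count live, labelled singlets in the input, flow-through and retained fraction. Compare with NK-only cultures to reveal losses beyond ordinary handling.
4. If co-cultured NK cells are being retained, flow-sort both arms on dye and NK markers instead. Keep CD3-dim and CD4-dim cells, rejecting those as bright as accompanying T cells. Avoid substituting CD4 or CD5 beads, which may have the same problem.
5. Score purity by label or NK markers, since dim CD3 alone is not contamination. Start with targets of 95–98% or better and below roughly 0.5% T cells or conjugates.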